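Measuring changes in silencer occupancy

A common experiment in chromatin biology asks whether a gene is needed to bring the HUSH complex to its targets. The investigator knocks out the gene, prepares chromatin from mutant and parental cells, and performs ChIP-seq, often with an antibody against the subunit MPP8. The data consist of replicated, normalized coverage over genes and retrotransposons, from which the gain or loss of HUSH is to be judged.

ChIP reports where a protein is, whatever its partners. MPP8 belongs to HUSH but also associates with KRAB zinc finger–TRIM28 complexes, and both can occupy the same LTR element. MPP8 signal can therefore increase at an authentic target from which HUSH has been lost.

The essential remedy is to profile TASOR, the defining subunit, beside MPP8 in both genotypes, preferably through an endogenous tag. Parental peaks are classified as doubly bound or MPP8-only, then subdivided by TRIM28 occupancy, repeat family and H3K9me3. The histone mark cannot itself define targets, since many TASOR sites lack it. LINE-1 and LTR elements stay separate so that opposing changes do not cancel.

Within each class, log2(mutant/parental) is calculated for each protein, and HUSH occupancy is read from TASOR. Falling TASOR with rising MPP8 means less complex and more independent MPP8, especially if TRIM28-bound MPP8-only sites also gain.

The evidence comes from mouse embryonic stem cells and supplies no correction factor. MPP8 remains a reasonable proxy where TRIM28 is absent and both subunits move together.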